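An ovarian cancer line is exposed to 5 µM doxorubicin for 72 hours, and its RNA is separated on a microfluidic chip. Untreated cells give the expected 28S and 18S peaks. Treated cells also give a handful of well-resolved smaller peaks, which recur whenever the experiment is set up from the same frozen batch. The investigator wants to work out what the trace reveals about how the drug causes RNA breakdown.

Most people would first size the peaks and look for a nuclease that cuts there. Consider, though, what generates the trace.

Migration reflects length, so many fragment lengths make a smear and a few make bands. Neither shape identifies what caused the breaks. The RNA records everything happening in the flask, including any infection. Clean cells under chemotherapy typically yield many lengths, whereas cells carrying Mycoplasma can yield a few. Apoptosis and antiviral responses can also yield a few, so bands have competing explanations.

Replication cannot separate these, because one batch passes its infection to every flask. Untreated controls cannot either, because the bands may require both drug and infection. Infection status must therefore be measured directly.

It follows that the first step is Mycoplasma PCR on the cultures used. If it is positive, repeat the same exposure in clean or cured and retested cells. Diffuse fragments then implicate infection, and only persisting bands warrant pursuing specific cleavage. The causal evidence is limited, so this comparison is also how to learn whether it holds in this line.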